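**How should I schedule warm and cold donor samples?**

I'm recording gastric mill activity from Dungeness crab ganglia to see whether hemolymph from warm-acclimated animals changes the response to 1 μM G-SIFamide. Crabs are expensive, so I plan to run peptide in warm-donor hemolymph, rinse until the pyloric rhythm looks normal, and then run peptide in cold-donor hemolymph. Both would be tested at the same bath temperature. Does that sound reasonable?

**Best answer:** Randomize each ganglion to one donor group, give it peptide in hemolymph once, and compare between ganglia. In Cancer borealis, that treatment suppresses subsequent gastric mill activation for hours while pyloric responses survive. Your rinse check could therefore pass while the cold sample looks falsely feeble, and counterbalancing wouldn't restore the lost response. Score prolonged inferior cardiac bursts (at least one second) without requiring strict gastric neuron alternation.

Dungeness crabs might behave differently. Reuse ganglia only if a pilot shows that your strongest treatment, repeated after rinsing, reproduces its gastric mill response.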